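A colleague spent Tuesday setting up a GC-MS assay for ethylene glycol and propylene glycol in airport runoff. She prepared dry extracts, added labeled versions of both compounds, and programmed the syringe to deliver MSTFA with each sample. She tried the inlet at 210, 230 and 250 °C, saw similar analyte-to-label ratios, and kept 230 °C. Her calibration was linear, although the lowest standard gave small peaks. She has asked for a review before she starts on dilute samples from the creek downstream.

The inlet temperature needs another look. All three settings lie far above the boiling point of MSTFA, about 130 °C, so the reagent probably escaped the liner with the reaction unfinished. Ratios could not reveal this, because each glycol and its label lose signal together. For small, volatile alcohols, the best response may lie near 100 °C.

She should first make a benchmark for full conversion by holding equal volumes of standard and MSTFA at 70 °C for 60 minutes. The septum must stay unpierced to retain the volatile derivatives. Each co-injection area divided by the benchmark area, adjusted to the same amount injected, gives an apparent yield that includes transfer to the column.

She should then begin again with a 100 °C inlet, a 60 °C oven, 1.5 mL/min helium and 60 seconds splitless. The syringe should take up 1 µL of MSTFA, 0.2 µL of air and 1 µL of extract. She will need a deactivated retention gap and a high-boiling keeper, such as propylene carbonate. About four injections at each of several temperatures from 50 to 250 °C will show where the limiting glycol has its best yield and precision. The coldest settings are likely to be weak and erratic.

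Yields of only a third to a half would be unsurprising. A programmable inlet may deliver half or well above if it climbs from 60 to 250 °C at 2 °C/s, with 120 seconds splitless.

Partial conversion is acceptable provided the labels go in before extraction and calibrants are injected identically. She should verify creek-water spikes at the reporting limit and check for carryover with blanks after high standards. Full conversion calls for vial derivatization at about 70 °C for at least 45 minutes, followed by ordinary hot injection.

Experience elsewhere is mixed, and glycols may behave differently from the chloropropanols behind this advice, so her own scan is essential.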